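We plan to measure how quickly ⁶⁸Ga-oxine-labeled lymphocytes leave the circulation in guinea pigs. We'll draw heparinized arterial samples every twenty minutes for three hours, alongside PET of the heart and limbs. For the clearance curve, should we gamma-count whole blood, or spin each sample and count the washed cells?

You're equating a detachable label with its carrier, and labels that relocate get credited to the wrong source. Cultured natural killer cells, for instance, collect CD3 from T cells and get misclassified by it.

Gallium from dying lymphocytes can likewise end up on plasma proteins. I suspect whole blood would overstate persistence, so count washed cells, and check the plasma too.

That won't clean up your images, and neither will controls. In mice, a chelator gets much of the escaped metal excreted: deferoxamine for ⁸⁹Zr, but deferiprone for ⁶⁸Ga. Check that your live cells keep their label in deferiprone, then pilot the mouse dose, 26 mg/kg by gavage, 30 minutes before injection. Plasma activity should fall relative to untreated animals.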